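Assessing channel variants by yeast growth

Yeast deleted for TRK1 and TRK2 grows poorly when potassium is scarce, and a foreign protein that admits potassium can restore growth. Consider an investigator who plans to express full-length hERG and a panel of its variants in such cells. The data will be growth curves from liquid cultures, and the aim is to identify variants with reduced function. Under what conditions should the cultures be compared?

The potassium concentration decides whether the assay can work. Unmutated hERG restores growth at 5 and 10 mM KCl, where vector-only cells grow little or not at all. Below 2 mM neither grows, so selection at 1 mM makes a functional channel appear inactive. These values describe tagged, codon-optimised, high-copy hERG in one strain. Laboratories obtain differing results, and each should calibrate its own strain and medium.

Pregrow hERG and vector-only cells with 100 mM KCl and wash them well in pure water. Start replicate cultures at an OD450 of 0.05 in inducing medium at pH 6.0, spanning 0 to 100 mM KCl and including 2, 5 and 10 mM. Follow them for four to five days at room temperature. Similar growth at 100 mM confirms general health only.

Select the concentration giving the greatest reproducible rate difference while the vector control stays flat. Verify that a nonconducting mutant with comparable expression and surface delivery fails there. If it does, score variants against all three controls. If hERG never separates from both negative controls, check expression and change assays.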